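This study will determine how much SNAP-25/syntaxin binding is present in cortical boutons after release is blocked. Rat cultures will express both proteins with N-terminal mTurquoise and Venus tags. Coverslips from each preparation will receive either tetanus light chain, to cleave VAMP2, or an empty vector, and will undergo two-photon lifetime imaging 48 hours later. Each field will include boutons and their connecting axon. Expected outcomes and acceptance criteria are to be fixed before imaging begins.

**Expected outcome.** Treated shafts should approach background as post-fusion cis complexes clear. Treated boutons should remain hotspots, roughly 10–15% bound, because SNAP-25 and syntaxin associate there without intact VAMP2. Using them as zero would hide this binding, so donor-only cultures will define background.

**Estimation.** We will fit two exponentials, modelling incomplete decay, and take the normalised fast amplitude as A1. Comparisons will use near-endogenous acceptor levels calibrated by immunostaining. In controls, A1(bouton) − A1(adjacent shaft) will provide the approximate prediction for treated boutons. Reference shafts must lack docked vesicles. C-terminally tagged syntaxin and VAMP2 will test whether cis complexes are evenly distributed and whether total minus cis gives a similar estimate.

**Acceptance.** Cleavage will be judged by loss of VAMP2 staining and shaft FRET. Persistent hotspots will not justify excluding a culture. A syntaxin/syntaxin crowding control should show negligible binding.

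**Interpretation.** Residual signal will be reported as pairwise association, with no claim about release readiness. Binary complexes promoted by the active zone are probable but unproven, and tethering may contribute.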